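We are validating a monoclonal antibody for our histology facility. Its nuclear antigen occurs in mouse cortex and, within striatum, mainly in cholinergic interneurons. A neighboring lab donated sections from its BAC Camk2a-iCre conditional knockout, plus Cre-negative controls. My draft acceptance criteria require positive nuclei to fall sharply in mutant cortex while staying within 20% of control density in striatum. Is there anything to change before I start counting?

Change the striatal criterion, because a specific antibody would probably fail it. That Cre line recombines in around 80% of striatal cholinergic interneurons as well as in projection neurons. An efficiently excised allele should leave only about 10–20% of the usual positive nuclei there. Co-stain for choline acetyltransferase to confirm that the interneurons remain, and use Cre-negative striatum as your positive control. The range rests on little evidence and can vary by allele, so check deletion independently, for example with an in situ probe against the floxed exon, before fixing a threshold.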